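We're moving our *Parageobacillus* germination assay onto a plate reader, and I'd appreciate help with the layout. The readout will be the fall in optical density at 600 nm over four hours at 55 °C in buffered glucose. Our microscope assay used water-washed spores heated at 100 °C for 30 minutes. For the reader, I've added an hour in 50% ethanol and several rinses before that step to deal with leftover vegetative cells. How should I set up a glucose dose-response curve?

Your new ethanol step sits ahead of the old heating step. Either will activate these spores, but in that order they can all but abolish germination in sugar, and rinsing does not prevent it. Optical density falls through the same loss of refractility you saw by microscopy, so you risk flat curves at every dose.

Keep the ethanol, at 25 °C for one hour, wash four times with water and drop the 100 °C step. Returning to your original heat-only preparation is equally valid.

Make the first plate a check, as little is known about variation between strains. From three separate four-day crops, prepare spores with no activation, ethanol alone, heat alone and ethanol before heat. Match their starting densities and read sealed wells at 55 °C, with either 100 mM glucose or plain buffer. Calculate the percentage drop as 100 × (initial OD − final OD)/initial OD, and subtract the buffer value. That is not itself percentage germination, so also inspect 100–150 spores by phase contrast at each end of the run.

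Then run your dilution series using one responsive single treatment throughout.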